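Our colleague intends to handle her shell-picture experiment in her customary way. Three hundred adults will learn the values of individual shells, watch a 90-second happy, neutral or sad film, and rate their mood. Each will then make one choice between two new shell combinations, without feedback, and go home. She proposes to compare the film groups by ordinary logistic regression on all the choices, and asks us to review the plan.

Her analysis is right. Combining choices understates a mood effect when adults choose repeatedly over several blocks without feedback, because the films' influence on choices fades even though ratings continue to respond. Here each person contributes a single choice after a single film. Every observation is already a first response, so there are no later, weaker trials to dilute it, whatever causes the fading in longer sessions. She should regress the shell choice on film group, use all three hundred participants, and report the odds ratios as planned.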